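A yeast prion researcher would naturally assume that a tagged protein fragment, expressed at native levels, merely reports aggregate size. It can actually abolish the size difference between mutant and normal strains, possibly by recruiting chaperones that compensate for the mutant's defect.

An autophagy researcher might equally trust bafilomycin to block only the final disposal of cellular material. It also boosts a starting signal in well-fed cells, probably through oxidative stress. Each familiar reagent takes part in the process it is meant to reveal. Use this in the exercise below.

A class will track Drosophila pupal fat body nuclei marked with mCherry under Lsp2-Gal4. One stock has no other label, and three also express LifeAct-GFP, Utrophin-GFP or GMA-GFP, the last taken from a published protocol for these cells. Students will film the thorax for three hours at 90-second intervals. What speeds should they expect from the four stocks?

To solve this, ask which labels contact the parts that generate movement. Anything bound there can alter performance, however routine its use. The three actin reporters occupy that position, like the fragment and the drug, whereas the mCherry-only stock supplies the untreated comparison. Expecting four equal speeds would risk passing off a reporter's effect as natural behaviour.

The individual outcomes must be learned, since binding alone does not predict them. Expect about 3 µm/min without an actin reporter and no significant change with LifeAct-GFP. Utrophin-GFP slows cells and gives thick bundles and dense meshwork. GMA-GFP also shifts speed, apparently downwards, without those features, so neither its images nor its published use validates it. Average speeds within each of about twenty pupae per stock, calculate bias as reporter speed divided by control speed, minus one, and adopt LifeAct-GFP for further work.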